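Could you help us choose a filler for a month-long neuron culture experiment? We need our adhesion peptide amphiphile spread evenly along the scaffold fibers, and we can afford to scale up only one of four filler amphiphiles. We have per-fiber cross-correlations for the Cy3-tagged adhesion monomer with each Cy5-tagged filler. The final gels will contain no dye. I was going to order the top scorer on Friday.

Hold the order, because your winner may depend on the tags. Switching them can shift correlation means and distributions, even with 5 mol% dye placed far from the β-sheet. Reimage with Cy5 on the adhesion monomer and Cy3 on each filler. Distrust the scores if their order changes or the shifts approach the gaps between fillers. Choose using dye-free blends, favoring the filler for which circular dichroism deviates from the weighted average of the pure components and mass spectrometry shows both monomers converging in hydrogen/deuterium exchange kinetics.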